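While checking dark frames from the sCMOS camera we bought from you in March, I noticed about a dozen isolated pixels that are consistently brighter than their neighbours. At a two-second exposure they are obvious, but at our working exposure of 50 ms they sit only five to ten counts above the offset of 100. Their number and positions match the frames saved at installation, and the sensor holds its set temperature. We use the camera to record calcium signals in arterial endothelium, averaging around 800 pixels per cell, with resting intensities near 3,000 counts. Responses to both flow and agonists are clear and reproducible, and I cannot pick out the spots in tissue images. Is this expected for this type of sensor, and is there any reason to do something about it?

Yes, this is normal for an sCMOS sensor, and you don't need to do anything about it. These are hot pixels, which have higher dark current than their neighbours. The extra charge builds up with exposure time, so they stand out at two seconds and barely register at 50 ms. A dozen is a very small number, and their unchanged positions and the steady temperature indicate a stable sensor.

The effect on your measurements is negligible. One pixel reading ten counts high in an 800-pixel cell raises the mean by about 0.01 counts, against a resting level of 3,000. Even all twelve in one cell would add only 0.15 counts, or 0.005%. That contribution is also steady at a fixed exposure, so it cannot mimic a response to flow or an agonist.

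Carry on with your current settings, subtracting the offset or background as usual before calculating F/F0. Keep the installation frames for comparison, and get in touch if the number of bright pixels climbs substantially or the camera stops holding its temperature.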